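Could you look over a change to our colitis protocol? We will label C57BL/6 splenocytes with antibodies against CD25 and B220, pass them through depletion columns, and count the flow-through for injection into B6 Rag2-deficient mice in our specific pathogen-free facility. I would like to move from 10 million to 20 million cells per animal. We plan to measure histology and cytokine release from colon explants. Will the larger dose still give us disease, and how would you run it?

It will, and you can make the increase as planned.

The time to worry about a larger dose is when spleen cells have been depleted of CD25+ cells alone. Raising that inoculum from 20 to 40 million abolishes colitis, because it brings together about 6 million conventional CD4 cells, B cells, and surviving CD25−Foxp3+ regulatory cells. Protection fails if any one of these is missing. Your B220 antibody removes the B cells, and the hosts have none of their own. Your preparation causes disease at both 10 and 20 million, so a special pilot would use mice unnecessarily.

I would run it as follows:

1. Make a single-cell suspension from pooled donor spleens, lyse the red cells, and carry out your double depletion.
2. Stain a sample for your normal quality check, recording viability, the CD4 fraction and the efficiency of depletion.
3. Count live cells in the flow-through, as you intend. The figure of 20 million refers to what remains after both populations have been removed.
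4. Wash and filter the cells, resuspend them in sterile saline, and inject 20 million intravenously into recipients matched for age and sex. Include your usual saline controls to provide a cytokine baseline.
5. Record starting weights, then follow weight, stool consistency and general condition. Check daily once signs appear, and euthanize any mouse that meets your approved humane endpoints.
6. Collect the remaining colons on day 28. Take explants and histology samples from consistent positions so that regional differences don't distort the comparison.
7. Code the slides before scoring them, and interpret cytokine release against those scores. Body weight alone can understate how inflamed a colon is.

Prepare enough donor spleens to cover the losses on the columns, and proceed with 20 million.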